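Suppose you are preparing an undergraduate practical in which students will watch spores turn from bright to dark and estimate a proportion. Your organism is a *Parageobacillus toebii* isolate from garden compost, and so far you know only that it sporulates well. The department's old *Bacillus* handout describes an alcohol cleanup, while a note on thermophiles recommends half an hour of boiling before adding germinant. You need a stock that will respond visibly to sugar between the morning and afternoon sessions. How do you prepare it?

It is tempting to follow both documents, but you must choose between them. In this genus, ethanol and heat each activate spores. Ethanol followed by heat can leave germination at 5% or less, even with washing in between, and your class would have almost nothing to see.

First, grow three independent crops for four days at 55 °C. Keep to those conditions, because harvesting after a day or two, or drifting by five degrees, can cost you the response. Week-old crops may stop responding to lactose.

Second, wash each crop in water and divide it four ways. Leave one part untreated, and expect little from it. Give the second 50% ethanol for one hour at 25 °C, followed by four water washes. Heat the third at 100 °C for 30 minutes and cool it on ice. Give the fourth the ethanol procedure and then the heat, purely as a check. We do this because the evidence is narrow, and your compost isolate may differ.

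Third, incubate every part in buffer at 55 °C, both with and without 100 mM glucose. Glucose is generally a better bet than lactose or casein hydrolysate.

Fourth, classify 100–150 spores under phase contrast at zero and four hours. Grey and dark spores both count as germinated. For a fraction p among n spores, the standard error is √[p(1−p)/n], so half of a hundred carries an error of five percentage points. Anything under about 5% is below quantification.

Fifth, plate any unresponsive material on rich agar, since staying bright in sugar does not prove death. Judge the isolate's ability to respond from the parts treated once.

Finally, choose whichever single activation works reliably, and only then run a time course to fit your timetable. Write the treatment on the tube, so that next year's demonstrator does not boil an ethanol-cleaned stock.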